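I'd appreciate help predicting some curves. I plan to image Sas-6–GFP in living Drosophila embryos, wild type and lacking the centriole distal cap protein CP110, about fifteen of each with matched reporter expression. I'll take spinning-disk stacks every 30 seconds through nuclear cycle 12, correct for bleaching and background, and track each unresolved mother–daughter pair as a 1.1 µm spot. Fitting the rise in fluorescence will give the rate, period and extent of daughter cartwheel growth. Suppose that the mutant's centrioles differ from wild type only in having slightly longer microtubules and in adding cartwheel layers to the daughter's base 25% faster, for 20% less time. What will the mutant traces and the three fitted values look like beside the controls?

Each spot contains both mother and daughter, so the first concern is whether its rise reports daughter growth. In these embryos, the mother's cartwheel Sas-6 is largely stable and supplies a baseline, while new incorporation occurs mainly in the daughter. With matched expression, the rise should be proportional to the layers added.

Longer microtubules could mislead only if they carried extra Sas-6 or displaced signal outside the spot. Sas-6 marks the cartwheel, and these centrioles, roughly 0.1 to 0.2 µm long, sit well within 1.1 µm, so slight microtubule extension should have no appreciable effect. Sampling is also adequate. For a growth period of roughly five minutes, a 20% reduction is about one minute, or two frames, which fits across fifteen embryos should resolve.

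The mutant traces should therefore start from the same baseline, climb more steeply and level off earlier at the same height. Relative to controls, the fitted rate will be about 1.25, the period 0.80 and the extent 1.00, because 1.25 × 0.80 = 1. With traces aligned at growth onset, the gap is greatest when the mutant reaches its plateau, at which point controls have completed about 80% of their rise. The controls then catch up.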